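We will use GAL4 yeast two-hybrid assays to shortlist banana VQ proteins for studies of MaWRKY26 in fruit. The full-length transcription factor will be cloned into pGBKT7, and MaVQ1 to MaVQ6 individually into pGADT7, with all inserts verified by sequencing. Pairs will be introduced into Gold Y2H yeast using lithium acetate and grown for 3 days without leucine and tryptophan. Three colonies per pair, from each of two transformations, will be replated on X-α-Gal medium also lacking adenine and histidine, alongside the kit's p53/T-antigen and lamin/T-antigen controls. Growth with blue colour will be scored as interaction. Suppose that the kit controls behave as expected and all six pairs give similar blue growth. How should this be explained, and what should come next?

I notice that all six positives share one component, a full-length transcription factor fused to the GAL4 DNA-binding domain. WRKY proteins often carry activation regions that work in yeast. If MaWRKY26 does, it will switch on the reporters without any prey. The kit controls show that the strain and medium work, but neither contains this bait.

Would the amounts be sufficient? Each reporter has only a few GAL4 sites, while a multicopy plasmid supplies, at a rough guess, hundreds to thousands of bait molecules per cell. Those sites should be well occupied. Adenine and histidine selection together reject weak leakage, but ADE2, HIS3 and MEL1 all respond to the same activator, so they are not independent confirmation. Growth also plateaus once enough nutrient is made, and blue product accumulates over days. Any real contribution from a prey could disappear beneath that ceiling.

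Against this, I have to weigh real binding. VQ proteins are established partners of several WRKY groups, so multiple positives are credible, and even six are possible. Yet that explanation needs six successful interactions giving similar output, whereas self-activation needs just one common property of the bait. Repeated colonies and transformations would reproduce either equally well.

My leading explanation is therefore autoactivation by MaWRKY26, and I would not shortlist any protein from these plates. I would next plate pGBKT7-MaWRKY26 with empty pGADT7 on the same medium, expecting blue growth, and test each prey with empty pGBKT7. If the bait activates alone, I would either move MaWRKY26 into pGADT7 and use VQ baits checked for their own activation, or remove its activating region while keeping the C-terminal WRKY domain that VQ proteins usually bind. Pairs that remain positive over clean controls can then be confirmed by pull-down or co-immunoprecipitation in plant cells.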